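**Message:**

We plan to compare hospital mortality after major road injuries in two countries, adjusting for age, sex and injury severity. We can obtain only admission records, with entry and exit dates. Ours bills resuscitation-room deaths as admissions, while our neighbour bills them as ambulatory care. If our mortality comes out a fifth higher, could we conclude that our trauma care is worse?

**Reply:** Your sampling stops at a border that some of the events fall outside. Totals then read low wherever more falls outside it. Cultures of adrenal tumours offer an example: organoids form beyond their dome of gel, so inspecting the dome alone underestimates the yield.

Your neighbour's resuscitation-room deaths are similarly out of view, which would favour that country and could put unearned blame on your hospitals. This is known for heart attacks, though I can't say how much it contributes in trauma.

You couldn't draw that conclusion, because billing determines who appears in admission records. Check whether your neighbour has unusually few day-zero deaths. Since you can't add its emergency deaths, exclude everyone admitted and discharged on one date, dead or alive, in both countries. Repeat your adjustment and present both ratios. A narrower gap would fit a recording effect, but any remainder could still reflect coding, length of stay or deaths before arrival.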